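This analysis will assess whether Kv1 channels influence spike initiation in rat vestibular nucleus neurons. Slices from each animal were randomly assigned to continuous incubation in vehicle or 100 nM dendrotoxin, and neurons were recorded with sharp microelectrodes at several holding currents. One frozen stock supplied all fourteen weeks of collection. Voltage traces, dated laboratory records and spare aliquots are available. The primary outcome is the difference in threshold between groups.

Randomization cannot correct for toxin that weakened in storage, so we will first plot each animal's treatment difference against stock age. Null findings beyond four weeks will count as inconclusive unless spare aliquots, delivered identically, lower threshold in large cerebellar nuclear neurons. Otherwise, we will repeat with newly dissolved toxin. This check takes precedence over the age limit, which has little supporting evidence.

Thresholds will be compared at equal interspike voltage, because depolarization can obscure a reduction of only 1.5 to 4 mV. A negative conclusion also requires confidence intervals excluding such reductions.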